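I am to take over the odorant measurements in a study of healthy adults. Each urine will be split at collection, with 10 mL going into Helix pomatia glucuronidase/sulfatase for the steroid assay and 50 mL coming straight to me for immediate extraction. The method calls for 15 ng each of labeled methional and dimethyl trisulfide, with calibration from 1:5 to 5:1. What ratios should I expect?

Storage artifacts needn't concern me, since I will extract at once. I do pause at seeing a digestion in the same workflow as spikes sized for native levels, because digesting a mixture can yield compounds that one would never predict from their structures. The snail preparation raises these two about elevenfold and sixteenfold, by an unexplained route, and treated urine needs spikes scaled to those measured increases.

But that requires my portion to meet the enzyme, and the split comes first. Mine is ordinary fresh urine, for which medians of about 0.1–0.5 µg/L apply.

In 50 mL, that makes 5–25 ng of each odorant. Against 15 ng of standard, I expect typical ratios between 1:3 and about 1.7:1, with individuals scattered more widely. I will use the spikes as written.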